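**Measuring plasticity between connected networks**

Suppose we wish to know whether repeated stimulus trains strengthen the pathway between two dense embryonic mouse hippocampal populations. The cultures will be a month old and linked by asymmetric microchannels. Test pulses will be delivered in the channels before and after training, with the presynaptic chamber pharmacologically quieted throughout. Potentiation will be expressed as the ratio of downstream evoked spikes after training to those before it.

This ratio is meaningful only if the pulses still drive the pathway, so the choice of drug matters most. Tetrodotoxin seems natural, but upstream application abolishes around nine tenths of downstream responses, most likely by entering the channels and blocking their axons. Counterflow does not prevent the loss, and the downstream spontaneous firing rate remains normal. An investigator could therefore mistake ineffective stimulation for an absence of plasticity.

Glutamate receptor antagonists leave axons excitable. With CPP and CNQX upstream, responses there disappear while downstream evoked spiking stays close to baseline. Differences in culture age and response scoring may contribute to this contrast, but the antagonists remain the best default.

Record test responses before treatment and after a sham exchange. Then bring the upstream chamber to 50 µM CPP plus CNQX, keeping the downstream medium about 2 mm higher. Exclude 20 minutes after each handling step. Count spikes 10–300 ms after each pulse in both chambers, watching for residual upstream firing. Use the pretraining count under the antagonists as the denominator of the potentiation ratio.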